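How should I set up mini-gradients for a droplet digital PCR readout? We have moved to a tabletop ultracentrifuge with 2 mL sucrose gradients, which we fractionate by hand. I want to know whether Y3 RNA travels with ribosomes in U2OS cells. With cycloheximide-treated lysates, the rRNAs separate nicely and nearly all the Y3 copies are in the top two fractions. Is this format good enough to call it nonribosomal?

Best answer: That call could mistake an RNA that fell off for one that was never bound. Labile contacts break during lysis and spinning in any size of tube, and precise counting cannot recover them.

Cross-link the cells first, expecting to need much more formaldehyde than ordinary polysome protocols use. Start around 2%, methanol-free, in serum-free medium for 10 minutes at room temperature. Add glycine to 100 mM, wash cold and resuspend in detergent lysis buffer. These cells resist opening, so sonicate on ice, five times for 10 seconds. Fixed polysomes survive this.

That dose has little testing behind it, so compare 0, 0.5, 1, 2 and 3%. For each, divide Y3 copies at 40S and heavier by copies across the whole gradient. Take the dose where this share plateaus, or the highest that still lyses efficiently. Accept the wider peaks, and locate them by rRNA.

Check that eIF3 stays concentrated at 40S, confirm any association with an unfixed pull-down, and describe the gradient result as comigration.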